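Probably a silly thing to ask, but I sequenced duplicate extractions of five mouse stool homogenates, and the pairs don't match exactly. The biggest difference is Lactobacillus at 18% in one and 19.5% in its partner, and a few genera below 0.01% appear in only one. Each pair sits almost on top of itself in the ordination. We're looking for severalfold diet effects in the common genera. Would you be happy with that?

Yes, I'd be happy with that. A gap of 18% versus 19.5% is only about 1.08-fold, which is ordinary extraction and sequencing variation and tiny beside the severalfold effects you're after. Genera below 0.01% are represented by few reads, so they drop in and out by chance.

Go ahead with one extraction per sample, and put the effort into more mice and cages, since cage mates share microbes and aren't independent replicates. Spread the diet groups across extraction batches, include a blank in each, and set an abundance and prevalence filter before testing. Keep the duplicate results, as they make a useful line on reproducibility in your methods.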